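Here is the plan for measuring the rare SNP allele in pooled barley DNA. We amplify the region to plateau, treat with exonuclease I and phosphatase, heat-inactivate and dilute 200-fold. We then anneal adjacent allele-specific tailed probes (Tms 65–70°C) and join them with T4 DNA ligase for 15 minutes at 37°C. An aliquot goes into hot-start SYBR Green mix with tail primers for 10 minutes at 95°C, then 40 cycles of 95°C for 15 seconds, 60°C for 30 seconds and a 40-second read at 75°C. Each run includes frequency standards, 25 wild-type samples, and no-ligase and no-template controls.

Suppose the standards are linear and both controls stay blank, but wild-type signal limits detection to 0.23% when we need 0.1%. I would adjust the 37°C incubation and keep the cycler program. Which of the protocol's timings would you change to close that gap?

The blank no-ligase control tells us that the wild-type signal needs ligation, so primer dimers and polymerase extension of unjoined probes are unlikely sources. The blank no-template control argues against contaminated reagents or probes joining free in solution. That leaves probes being sealed on the wild-type amplicon, most likely across the mismatch. At 37°C they are far below their Tms, so both matched and mismatched probes bind, and discrimination rests on the ligase sealing the matched nick faster.

That makes ligation time the useful variable. Correct joining should approach completion early, while incorrect joining keeps accumulating on the much more abundant wild-type template. A shorter incubation should therefore cost you proportionally more background than signal.

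Ligase, ATP, probes and template do all pass into the qPCR tube, where repeated annealing could offer further chances to misligate. That would matter with a thermostable ligase, but T4 will be destroyed early in the 10 minutes at 95°C, so the 60°C and 75°C steps cannot add ligation products. Once made, a misjoined probe is the same molecule as one correctly joined on the rare allele, and no change to cycling or reading can separate them.

Leftover primers and nucleotides from the first PCR are dealt with by the enzyme cleanup and dilution. Copying errors at the SNP would survive both and become perfectly matched templates, setting a floor that ligation time cannot lower. I would expect errors giving that one substitution to contribute less than T4 misligation, although your controls do not distinguish the two.

So I agree with you: shorten the 37°C incubation and keep the cycler program. Compare 1, 2, 5 and 15 minutes, and choose the time that best separates the 0.1% standard from the spread of your 25 wild types. End each ligation promptly with heat, because T4 keeps working on the bench and plate setup could otherwise outlast the incubation itself. I am fairly confident this will lower the background, and moderately confident that it will give the full 2.3-fold improvement.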